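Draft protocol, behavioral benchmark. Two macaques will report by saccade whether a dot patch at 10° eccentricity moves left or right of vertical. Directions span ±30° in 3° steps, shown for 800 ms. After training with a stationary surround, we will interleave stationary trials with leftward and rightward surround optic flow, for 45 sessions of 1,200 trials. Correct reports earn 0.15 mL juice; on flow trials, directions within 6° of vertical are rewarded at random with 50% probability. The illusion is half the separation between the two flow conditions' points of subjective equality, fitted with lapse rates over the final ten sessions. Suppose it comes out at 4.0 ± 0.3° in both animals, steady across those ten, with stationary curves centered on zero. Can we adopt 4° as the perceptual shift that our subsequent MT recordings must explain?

Several ordinary artifacts are already controlled. A fixed saccade preference cancels when the two flow conditions are subtracted, and the centered stationary curves argue against one anyway. Fitted lapse rates limit distortion from inattention. Steps of 3° can locate a 4° shift with the 12,000 trials in ten sessions, and the range is ample. The number is therefore a sound description of late choices.

Whether it describes perception depends on what the rewards taught. Random reward within 6° of vertical avoids penalizing the illusion there, but directions of 9° and beyond are rewarded according to physical motion. With the measured bias, a 9° stimulus shifted toward vertical lies only 5° from the decision boundary. Assuming for illustration a psychometric standard deviation of 4°, about 11% of those trials would be errors, against almost none when flow pushes the other way. An animal can recover that juice by shifting its criterion according to flow direction, which is plainly visible on every trial. Doing so costs nothing inside the random zone, and any larger initial illusion would have strengthened the incentive.

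The reassuring results do not exclude this. A criterion that depends on flow leaves stationary curves centered. Both animals had the same reward schedule, so their agreement could reflect similar learning. Stability over the last ten sessions comes after 42,000 trials in the interleaved task, by which time compensation could have leveled off. None of this shows that compensation occurred, but there is a substantial risk that 4° understates the perceptual shift, and MT could then carry a larger shift than the choices reveal.

The data needed to examine this will already exist. The shift should be fitted session by session from the first exposure to flow. If it is near 4° from the outset, that value is a reasonable benchmark, whereas a decline would make the earliest sessions the better, and possibly still conservative, estimate. With high confidence, the final ten sessions alone are insufficient, so 4° should not be adopted as the perceptual shift until that time course has been examined.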